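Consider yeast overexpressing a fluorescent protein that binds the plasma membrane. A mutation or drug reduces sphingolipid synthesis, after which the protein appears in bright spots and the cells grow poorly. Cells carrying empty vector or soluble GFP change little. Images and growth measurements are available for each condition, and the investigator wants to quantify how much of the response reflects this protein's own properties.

For each construct, define R as perturbed growth divided by unperturbed growth. This removes its ordinary expression cost. As a working model, split what remains into B, the perturbation's background effect, M, the cost of mishandling abundant membrane cargo, and S, anything particular to the protein.

The test protein gives R = B × M × S, while soluble GFP gives only B. Dividing these leaves M × S, which is easily mistaken for S. Yet M can account for much or all of the response, because sphingolipid disruption can make even harmless anchored GFP punctate and toxic.

We therefore need a construct that gives B × M. Fuse the last nine residues of Ras2 or Ste18 to GFP's extreme C terminus, keeping the same vector and promoter. Verify comparable abundance, plasma membrane localization and normal growth in untreated wild type. Then apply every perturbation and calculate S = R(test)/R(anchored GFP).

A value near one indicates a general defect, while a clearly lower value marks a candidate specific effect. Compare puncta separately, since shared mislocalization can accompany unequal toxicity. Anchors differ from other binding domains, so agreement does not prove a shared mechanism.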